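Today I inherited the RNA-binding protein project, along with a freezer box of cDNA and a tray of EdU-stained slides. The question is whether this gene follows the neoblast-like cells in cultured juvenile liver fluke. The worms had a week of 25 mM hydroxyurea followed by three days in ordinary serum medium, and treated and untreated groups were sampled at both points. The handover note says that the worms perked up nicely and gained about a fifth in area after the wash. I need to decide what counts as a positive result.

Juvenile flukes can grow after this treatment without restoring their proliferating cells. Three days after washout, I should still expect only about a seventh as many EdU-positive nuclei as in untreated worms. The extra area therefore gives me no reason to expect a rebound, and insisting on one could make me discard a real neoblast gene.

I will count the slides first, checking that the groups had matching EdU schedules. If labelling was continuous, it includes descendants, and I will need fresh worms with a final 24-hour pulse to see current division.

Next I will run nanos and argonaute beside my gene and express everything relative to untreated worms of the same age. A positive result is a fall resembling the markers' fall, persisting for as long as they and EdU stay down. If my gene returns alone, I will suspect growth or easing drug stress.

The failure to recover is thinly documented and may not be permanent. If my worms do regain labelling, I will expect the transcript back too. Any positive result still needs in situ co-localisation.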